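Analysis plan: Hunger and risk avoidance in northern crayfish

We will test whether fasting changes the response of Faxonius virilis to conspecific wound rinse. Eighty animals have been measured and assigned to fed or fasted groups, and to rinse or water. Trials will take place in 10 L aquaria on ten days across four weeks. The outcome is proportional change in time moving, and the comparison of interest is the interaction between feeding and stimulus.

Wound rinse retains activity for roughly a month at −20°C, so daily donors would add needless deaths and variation between dates. We will therefore pool three donors of mixed sex, at 100 mL each, and freeze daily aliquots immediately. Each will be thawed, diluted tenfold and given in 20 mL doses within 3.5 hours. With one pool, the model needs no donor term. Since frozen cue has a mixed record across laboratories, every date will include water controls, and we will check whether the difference between rinse and water narrows with storage time.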